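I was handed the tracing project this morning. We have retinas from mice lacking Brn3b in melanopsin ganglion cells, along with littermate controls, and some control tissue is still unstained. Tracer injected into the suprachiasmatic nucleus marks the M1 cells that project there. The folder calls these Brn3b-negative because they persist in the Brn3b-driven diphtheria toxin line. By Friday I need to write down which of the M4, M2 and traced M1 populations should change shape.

My first impulse is to write "unchanged" beside M1. But persistence only tells me that those cells escaped a lethal dose. They could still make enough Brn3b to shape their dendrites.

So I need fluorescent in situ hybridization on the spare control tissue first. For each traced cell I will take mean intensity minus background, with knockout retina as my specificity check.

Brn3b, soma size and arbor size all fall from M4 through M2 to M1. If I find transcript, I should predict smaller somas and smaller, simpler arbors in all three. Being last in line does not stop M1 from dropping below its usual size.

I will compare ventral with ventral and dorsal with dorsal, looking for more change wherever expression is higher. Stratification and markers will confirm that unusually small cells really are M1, and counts will reveal any loss. I should also request wheel recordings, expecting entrainment to persist with less precise onsets.

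The supporting evidence is limited, so my first few retinas will have to tell me the effect size.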